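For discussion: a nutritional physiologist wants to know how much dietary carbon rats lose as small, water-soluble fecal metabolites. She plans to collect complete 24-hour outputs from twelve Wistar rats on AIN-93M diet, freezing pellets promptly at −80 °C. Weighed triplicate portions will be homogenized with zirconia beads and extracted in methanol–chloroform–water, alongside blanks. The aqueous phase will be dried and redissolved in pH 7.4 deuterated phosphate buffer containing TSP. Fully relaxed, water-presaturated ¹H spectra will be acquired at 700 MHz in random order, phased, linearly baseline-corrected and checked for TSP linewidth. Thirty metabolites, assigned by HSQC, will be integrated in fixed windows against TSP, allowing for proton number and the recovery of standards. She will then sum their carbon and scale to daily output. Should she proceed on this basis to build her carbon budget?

It helps me to size the budget first. As rough estimates, a rat eats 7 g of carbon daily and passes 1 to 2 g of dry feces on this diet. Short-chain fatty acids and other readily identified metabolites might contribute several milligrams of carbon, while all soluble material could contribute tens of milligrams.

Drying could remove volatile acids, but near neutral pH they are about 99% ionized, and standards carried through the procedure should correct moderate losses. Full relaxation removes saturation bias, presaturation mainly affects peaks near water, and the linewidth check would reveal substantial TSP binding. None of those seems decisive.

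I am less comfortable with what lies inside each window. Fecal extracts contain peptides, oligosaccharides, bile acids and many minor compounds whose signals merge into humps that a linear baseline cannot remove. A sharp line is roughly 1 to 2 Hz wide, whereas a 0.04 ppm window spans 28 Hz. Background only 5% as tall as that line could therefore add around half again to its area, and weaker metabolites would fare worse. HSQC establishes identity without showing that a window is pure. Spike recovery would also look fine, because the background cancels when the unspiked value is subtracted. These errors are mostly positive, so they accumulate in the sum.

There is an opposing problem of coverage. Thirty metabolites, even perfectly measured, omit the carbon in all the unassigned small molecules. That remainder could rival the assigned pool, and I cannot assume that it cancels the inflated integrals. Both errors are tiny against intake, but large against the quantity she wants.

I am fairly confident that the sum risks misleading her, although the net direction is uncertain. She should proceed with two changes. She should quantify the metabolites by fitting their line shapes with a broad background component. She should also take the budget total from organic carbon analysis of a parallel, solvent-free water extract passed through a prewashed low-cutoff ultrafilter.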